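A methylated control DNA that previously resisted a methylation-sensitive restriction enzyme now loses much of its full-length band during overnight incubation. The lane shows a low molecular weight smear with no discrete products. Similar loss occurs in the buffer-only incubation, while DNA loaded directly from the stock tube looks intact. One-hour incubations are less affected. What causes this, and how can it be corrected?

This is nuclease contamination. Lost methylation would give discrete fragments and require the restriction enzyme. There are two likely sources:

1. The buffer, water or BSA is contaminated. Replace all three and use fresh tubes.
2. The DNA stock carries a nuclease that stays inactive until the buffer supplies magnesium. Repurify by column or phenol/chloroform extraction, and store aliquots in TE.

To distinguish them, incubate the control and a known clean DNA overnight in both old and fresh reagents. If both degrade only in the old reagents, those are responsible. If the control alone degrades in fresh reagents, clean or replace the stock.

Meanwhile, use one-hour digests, with unmethylated DNA alongside to confirm complete cutting.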